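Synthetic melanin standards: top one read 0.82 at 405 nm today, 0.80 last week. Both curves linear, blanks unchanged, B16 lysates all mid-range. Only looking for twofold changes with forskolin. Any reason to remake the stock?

No, keep using it. A change from 0.80 to 0.82 is 2.5%, which is ordinary pipetting and reader variation and negligible against a twofold effect. Just read each plate's lysates against that day's curve. I'd remake the stock if you see precipitate that won't redissolve, the curve loses linearity, or the top standard drifts more than about 10% from its original value.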